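Dissolution tests are meant to predict how tablets will perform in the gut. Against plain crystals, a drug dispersed in an acid-resistant polymer can excel at the standard pH of 5.8, yet lose its advantage at acidities found in fed monkeys, probably because it crystallises inside undissolved polymer. A single test condition flatters whichever candidate it suits.

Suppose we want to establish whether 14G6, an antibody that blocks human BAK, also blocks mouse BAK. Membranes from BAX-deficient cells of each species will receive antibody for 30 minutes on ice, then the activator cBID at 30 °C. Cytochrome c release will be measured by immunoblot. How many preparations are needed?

Replication must wait, because both species inherit a binding step chosen for one, and any handicap will recur in every repeat. Ice corresponds to the standard pH, and human BAK to the flattered tablet. Here the danger is underrating the other candidate. Mouse BAK binds 14G6 slowly, possibly because a loop must move first, so irreversible activation overtakes binding and the antibody appears human-specific.

Let the antibody bind at assay temperature before adding cBID. Split each preparation between ice and 30 °C, using 0.1 mg/mL antibody for 30 minutes. Include warmed samples without cBID, with and without antibody. Start with three independent preparations per species, and judge mouse reactivity from the warm arm.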